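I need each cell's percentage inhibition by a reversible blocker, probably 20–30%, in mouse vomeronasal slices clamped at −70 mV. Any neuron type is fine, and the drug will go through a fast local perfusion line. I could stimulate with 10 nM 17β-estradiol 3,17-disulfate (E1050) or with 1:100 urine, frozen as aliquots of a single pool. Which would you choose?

Batch variation is the standard complaint about urine, but your single pool deals with that.

The choice turns on your having to resolve part of a response within one recording. In that kind of measurement, precision depends on how far each signal rises above the noise, and having plenty of responsive cells doesn't sharpen any individual estimate.

Urine would give you many cells with 2–4 pA each. Your inhibition would be about 1 pA or less, and noise could masquerade as cells differing in drug sensitivity.

Take E1050. Although its nanomolar concentration sounds feeble, responders give around 500 pA, for reasons still unknown, so you'd be measuring 100–150 pA. Few recordings support that amplitude, so verify it on your rig. Set aside time to screen the apical layer, where no more than about 12% may respond, and possibly under 1%. Use 5 s pulses with matched DMSO, normalise each neuron to itself, and confirm recovery after washout.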